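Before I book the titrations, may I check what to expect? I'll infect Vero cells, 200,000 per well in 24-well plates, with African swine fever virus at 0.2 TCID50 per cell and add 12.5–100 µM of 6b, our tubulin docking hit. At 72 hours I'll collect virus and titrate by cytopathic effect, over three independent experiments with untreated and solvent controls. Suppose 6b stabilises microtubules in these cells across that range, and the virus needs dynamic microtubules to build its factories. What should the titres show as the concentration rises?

I first ask what else travels with the harvested virus. Residual 6b could round up the titration cells, mimicking cytopathic effect, or suppress infection there. But even 100 µM becomes 0.1 µM at a thousandfold dilution, and I'd expect endpoints around there or beyond, assuming a Vero-adapted strain. Carryover should matter only if titres approach the detection limit.

Next I think about the producer cells, since stabilised microtubules can arrest mitosis over 72 hours. Losing half the cells would explain only about 0.3 log, though, and a near-confluent monolayer divides relatively little. A drop of a log or more would need conspicuous damage, which uninfected wells with 6b and a viability reading would reveal.

Solvent effects are covered by your controls. Precipitation or adsorption to plastic might flatten the top of the curve, but your premise means that enough compound reaches the cells.

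I therefore expect titres to fall below the solvent control as 6b rises, because factory formation is impaired and the loss compounds over successive infection cycles. The decline may level off once microtubule dynamics are fully suppressed, and I can't predict its depth from the mechanism alone. I'd book the titrations.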